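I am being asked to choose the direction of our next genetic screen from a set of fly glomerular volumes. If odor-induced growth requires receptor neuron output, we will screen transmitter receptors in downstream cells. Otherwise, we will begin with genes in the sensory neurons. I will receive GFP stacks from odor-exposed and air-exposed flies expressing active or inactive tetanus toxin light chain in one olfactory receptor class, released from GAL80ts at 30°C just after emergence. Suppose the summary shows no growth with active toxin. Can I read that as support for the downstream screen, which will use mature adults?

A quick yes could commit us to months of screening downstream cells when the sensory axons were simply injured. Tetanus toxin can damage these axons even if it is expressed only in adults. I need to establish that the glomerulus fails to grow while its axons are intact and their output is blocked.

I will start by having the stacks coded, then score breaks, beading and missing terminals. I also need raw volumes, because a summary normalized within each genotype would conceal a shrunken air baseline. Damage in both genotypes would send me looking at heat, overexpression or genetic background. Damage only with active toxin would make me repeat the experiment more gently. If the axons look sound and we can verify the block, the existing schedule can stay.

For a repeat, I will rear flies carrying the driver, GAL80ts, membrane GFP and toxin at 17°C, with inactive-toxin controls beside them throughout. Our interest is in mature adults, so I can keep them at 17°C for eight days after emergence. I will then give about four days of odor or air at 27.5°C. The apparent benefit of age and cooler induction comes from anecdotes about one driver, so I cannot count on clean axons.

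Next I will image projection neuron responses, since our driver may not silence at that temperature, and again score integrity and raw volume blind. If toxin-specific damage persists, I will try older flies or further cooling and recheck the block. I want the least induction that verifiably stops transmission. Should the damage vanish only when responses come back, I will ask for an independent silencing method before interpreting the volumes.

If intact, silent axons show no odor-induced growth, I will recommend the downstream screen. If growth persists, I will recommend starting in the sensory neurons. Until I have one of those answers, I will hold the stock order.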